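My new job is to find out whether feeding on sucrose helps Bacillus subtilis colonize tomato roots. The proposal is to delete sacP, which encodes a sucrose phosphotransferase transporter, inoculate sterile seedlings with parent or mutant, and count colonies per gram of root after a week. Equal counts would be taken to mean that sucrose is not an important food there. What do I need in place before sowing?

I need a strain that really gets nothing from sucrose, and the genotype alone won't tell me that. E. coli PBIO729 keeps growing on 1% L-sorbose after losing the transporter genes sorAM, whereas losing the reductase gene sorE stops it. I can't assume that the pattern carries over to Bacillus and sucrose. But if my mutant does keep feeding, equal root counts would say little about the sugar's value.

First, I'll put washed parent and mutant cells into minimal medium with sucrose, glucose or no carbon, and give them about 72 hours. I'll include my best estimate of the sucrose concentration at the root, plus a higher one that gives easily visible growth.

Second, I'll record broth curves with and without sucrose. For each strain I'll calculate the area under the curve with sugar divided by the area without it. Clearly more than one points to feeding, and clearly less than one means inhibition.

If the sacP mutant shows no use where the parent does, I'll keep it. Otherwise my next attempt will be an in-frame deletion of the earliest sucrose-specific enzyme without a plausible stand-in. The sucrose-6-phosphate hydrolase SacA is a candidate, but B. subtilis also has levansucrase and levanase, which can cleave sucrose outside the cell. One deletion could therefore fall short. Whatever I build goes through both tests again and gets complemented.

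Third, I have to watch for harm. The sorE mutant grows worse in broth when 1% sorbose is added. If sucrose does that to my mutant, poor colonization could reflect inhibition as well as hunger, even with normal growth in sugar-free medium. I'd look for a lower concentration that still benefits the parent, though I have little control over what roots release. Persistent inhibition would mean reporting the two effects together.

I'll start with the growth tests and sow once I have a verified non-user and its complemented strain.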